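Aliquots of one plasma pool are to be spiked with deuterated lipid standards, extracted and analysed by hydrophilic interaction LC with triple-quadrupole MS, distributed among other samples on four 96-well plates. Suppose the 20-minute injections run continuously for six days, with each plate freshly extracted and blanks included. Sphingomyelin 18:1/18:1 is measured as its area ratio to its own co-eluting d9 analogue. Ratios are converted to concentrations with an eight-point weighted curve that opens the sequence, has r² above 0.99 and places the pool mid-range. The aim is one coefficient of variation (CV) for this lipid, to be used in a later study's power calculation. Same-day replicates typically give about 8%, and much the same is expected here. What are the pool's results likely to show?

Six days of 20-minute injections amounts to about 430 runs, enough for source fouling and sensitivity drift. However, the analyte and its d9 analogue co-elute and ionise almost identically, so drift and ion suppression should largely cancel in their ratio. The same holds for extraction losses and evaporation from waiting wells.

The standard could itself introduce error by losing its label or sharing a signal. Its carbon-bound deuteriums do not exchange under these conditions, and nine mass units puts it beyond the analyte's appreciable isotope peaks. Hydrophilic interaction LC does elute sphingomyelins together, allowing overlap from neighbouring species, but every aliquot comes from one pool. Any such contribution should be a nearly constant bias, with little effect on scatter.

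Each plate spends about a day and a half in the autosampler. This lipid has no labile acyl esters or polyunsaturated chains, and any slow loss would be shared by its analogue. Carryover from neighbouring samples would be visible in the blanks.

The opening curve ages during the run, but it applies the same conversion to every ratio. Any change in the analyte's response relative to its standard therefore passes uncorrected into the concentrations. Each result is multiplied by roughly the slope at the time of injection divided by the opening slope. The deciding issue is whether that factor stays at one for six days, and a single curve cannot establish it.

The similarity of the two molecules suggests that it should, but experiment points to something that first principles would not predict. Slopes can drift in multi-day lipid runs even with a compound's own deuterated analogue, and sphingolipids seem especially prone. This rests on limited observation, with no established mechanism or consistent direction.

The pool may therefore well show early and late aliquots disagreeing, with an overall CV substantially above 8% and possibly twice that or higher. Such a figure would depend on run length and calibration schedule, making it a poor general estimate of precision.

The sequence should carry one full curve per plate, with each aliquot quantified from its nearest curve. Comparing the pool's time course under opening-curve and local calibration will expose any drift and show how much remains. The locally calibrated CV can then serve as the analytical component for a later study run in the same manner.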